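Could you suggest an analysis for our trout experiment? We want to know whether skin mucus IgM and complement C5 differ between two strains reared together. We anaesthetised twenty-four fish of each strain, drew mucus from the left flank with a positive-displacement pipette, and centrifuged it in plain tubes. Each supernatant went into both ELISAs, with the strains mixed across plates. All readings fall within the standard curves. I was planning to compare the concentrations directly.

Readings like these reflect the protein in the mucus, less anything lost during collection. When mucus is soaked into wipes, gauze or cotton, the material can retain particular proteins, and each target needs a recovery check against a no-absorbent control. You pipetted yours directly, so that source of loss is absent. Go ahead with one supernatant for both assays. Read concentrations from the curves, multiply by the dilution factors, and compare strains separately for each protein. Use Welch's t-test, taking logs if values are skewed, and report confidence intervals.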